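An immunologist would naturally assume that a little clodronate, packed in liposomes and injected into a mouse's abdomen, kills only the macrophages there. But the liposomes drain into the blood and remove most liver macrophages too. Any consequences of that loss get blamed on the abdominal cells.

An electrophysiologist makes a similar bet when measuring a neuron's sodium leak as the current that gadolinium removes. In low calcium and magnesium, gadolinium probably removes an opposing current too, so the leak looks too small. The mechanisms differ, but each tool does two things and only one is counted.

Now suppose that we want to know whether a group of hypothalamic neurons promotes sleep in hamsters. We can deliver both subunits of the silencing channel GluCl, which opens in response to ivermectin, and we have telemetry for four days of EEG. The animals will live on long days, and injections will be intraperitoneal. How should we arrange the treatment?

Like the liposomes, our drug travels beyond the cells we care about, and like gadolinium, it may move the readout by a second route. Which way? That has to be measured. In mice, 10 mg/kg can raise wakefulness and lower both NREM and REM sleep with no functional channel present. If hamsters respond similarly, irrelevant neurons would look sleep-promoting.

Nor can we simply give very little. In mice, on limited evidence, 5 mg/kg works and spares control sleep, but 2.5 mg/kg fails to change sleep even with both subunits. So begin at 5 mg/kg in hamsters given only the nonfunctional β subunit. Record 24 hours before and at least 48 after, and keep a dose only if it leaves their sleep alone while suppressing firing in animals with the full channel.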